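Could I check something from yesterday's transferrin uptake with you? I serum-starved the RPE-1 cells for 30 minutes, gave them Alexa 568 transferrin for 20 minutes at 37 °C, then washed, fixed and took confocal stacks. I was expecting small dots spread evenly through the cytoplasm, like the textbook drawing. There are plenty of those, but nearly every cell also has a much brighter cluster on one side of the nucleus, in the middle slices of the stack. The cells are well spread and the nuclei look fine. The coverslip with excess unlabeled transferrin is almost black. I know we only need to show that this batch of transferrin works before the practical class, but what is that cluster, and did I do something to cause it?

That cluster is almost certainly the endocytic recycling compartment, and you did nothing wrong. It is just what a good 20-minute transferrin uptake should show in RPE-1 cells.

Transferrin first enters early endosomes, which account for many of your scattered dots. It stays bound to its receptor, and much of it then moves along microtubules to recycling endosomes gathered around the centrosome, on one side of the nucleus, before returning to the surface. These tubules and vesicles are packed too closely to resolve, so they appear as one bright patch. The textbook drawing is closer to what you would see after two to five minutes.

Your nearly black competition coverslip shows that uptake is receptor specific, so the batch works and you can use the same protocol for the class. Set the exposure so that the cluster isn't saturated, and keep yesterday's images as a reference, since the students will probably ask the same question.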